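Day four of pregnancy is when a mouse uterus normally answers the implantation signal LIF. In some mutants with deficient glands and weak progesterone responses, readiness comes on day five, so the standard injection makes rescue seem impossible.

A lead acetate strip blackens when Campylobacter cultures release hydrogen sulfide. Slow producers leave it pale at the standard three-day reading and are assigned to the wrong group, although most turn it dark by day five.

Both tests confuse lateness with inability.

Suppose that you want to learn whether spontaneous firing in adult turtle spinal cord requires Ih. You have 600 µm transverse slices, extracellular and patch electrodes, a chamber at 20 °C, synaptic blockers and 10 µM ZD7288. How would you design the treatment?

You must decide when to call a cell unresponsive, and a convention from faster material would exclude the slow responders.

| Case | Unfinished process | False verdict |
|---|---|---|
| Uterus | Priming | Cannot be rescued |
| Culture | Sulfide release | Cannot produce it |
| Slice | Channel block | Does not need Ih |

In thick, cool adult spinal slices, 10 µM ZD7288 can require 70–90 minutes for almost full block, probably partly because penetration is slow. Suspect a comparable delay in your turtle tissue, and check it. Follow Ih under voltage clamp at your recording depth, temperature and flow until block levels off near completion. Pending that result, plan 30 minutes of synaptic blockers, then add ZD7288 for 90 minutes, comparing the last five minutes of each period.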